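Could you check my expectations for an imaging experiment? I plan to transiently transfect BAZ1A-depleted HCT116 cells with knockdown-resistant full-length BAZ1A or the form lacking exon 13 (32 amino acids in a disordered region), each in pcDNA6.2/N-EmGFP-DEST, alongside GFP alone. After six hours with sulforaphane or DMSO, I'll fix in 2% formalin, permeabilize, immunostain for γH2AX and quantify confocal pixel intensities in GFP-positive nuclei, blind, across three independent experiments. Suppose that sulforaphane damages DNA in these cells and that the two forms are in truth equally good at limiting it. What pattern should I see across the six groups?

I'm thinking first about what a rescue comparison relies on. It works best with small, readily expressed proteins, where a green cell reliably contains enough functional product. BAZ1A is large, so its fusions will probably give fewer and dimmer positive cells than GFP alone. But the two forms differ by only 32 of roughly 1,550 residues and share a promoter and tag.

Could their doses still differ? A disordered segment can carry a degradation signal, and sulforaphane can alter protein turnover. To create a false functional difference, though, one form would have to fall substantially, into a range where it limits rescue. Scoring only GFP-positive nuclei removes differences in transfection efficiency, CMV-driven expression will probably exceed normal levels, and six hours gives limited time for divergence. I think this is unlikely, and comparing γH2AX at matched nuclear GFP intensity would check it using the same images.

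The staining method also assumes that the marker stays put. Chromatin-bound γH2AX and BAZ1A should, whereas some free GFP may escape after mild fixation, particularly if 2% formalin means about 0.7% formaldehyde. Loss would have to be severe and related to damage to distort the control. Free GFP is usually bright enough to remain identifiable, so I expect little effect.

Finally, γH2AX intensity is easiest to interpret in resting cells, while HCT116 cells replicate rapidly and can become apoptotic. That will add background and some very bright nuclei, but gives no reason to separate two equally effective forms.

I would therefore expect the three DMSO groups to be low, with GFP alone possibly somewhat higher if depletion causes spontaneous damage. Sulforaphane should give the highest γH2AX with GFP alone. The full-length and exon 13-deleted groups should show similar, smaller increases, probably remaining above their DMSO baselines. The two forms should be indistinguishable within experimental variation under either treatment.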